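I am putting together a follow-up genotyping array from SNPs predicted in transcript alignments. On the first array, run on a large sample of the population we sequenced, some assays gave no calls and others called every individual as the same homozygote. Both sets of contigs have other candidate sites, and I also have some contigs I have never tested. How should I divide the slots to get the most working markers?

Fill the array from untested and failed contigs equally, avoiding the old oligo sites, and use monomorphic contigs last. Lumping the retries together wastes slots. Failure is probably local to the assay, whereas an invariant site suggests misleading reads that may support neighbouring predictions too.

Expect roughly your original yield from the first two groups, and about two-thirds of it from the last, even with excellent design scores. Support for those proportions is limited, so compare usable markers per assay across the three groups once your results arrive.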